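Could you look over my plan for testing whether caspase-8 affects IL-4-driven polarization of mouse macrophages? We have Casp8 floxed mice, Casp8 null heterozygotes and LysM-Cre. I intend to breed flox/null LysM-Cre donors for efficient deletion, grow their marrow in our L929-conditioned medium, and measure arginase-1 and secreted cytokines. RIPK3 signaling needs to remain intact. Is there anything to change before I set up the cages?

Breed flox/flox LysM-Cre donors instead, with Cre-negative littermates as controls, and replace the L929 medium with 100 ng/mL recombinant M-CSF. This combination can yield deleted macrophages without blocking necroptosis. Early progenitors need caspase-8, so when one excision removes it, they may die and leave undeleted cells to fill the dish. Two floxed alleles may postpone the loss until it is tolerated. That explanation is untested and results vary between labs, so pilot both changes together, checking yield and confirming deletion by PCR and immunoblot before adding IL-4.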